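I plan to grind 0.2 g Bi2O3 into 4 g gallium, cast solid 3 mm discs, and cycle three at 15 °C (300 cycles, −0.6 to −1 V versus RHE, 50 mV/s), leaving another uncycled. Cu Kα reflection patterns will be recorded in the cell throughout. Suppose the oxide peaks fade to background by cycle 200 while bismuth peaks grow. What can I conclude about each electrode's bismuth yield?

I need to work out how much of each disc the X-rays see. Gallium absorbs Cu Kα strongly, with an attenuation length of roughly 25 to 30 µm. The main bismuth and oxide reflections lie near 27 to 28° in 2θ, so the beam enters and leaves at a shallow angle, and most of the signal comes from roughly the top 10 µm. For a disc of millimetre thickness, that is around one percent of the material or less.

Could that layer represent the rest? It would if conversion were uniform, but at 15 °C gallium is solid. Particles at the face meet the electrolyte, whereas buried ones are sealed in metal and cannot circulate to the surface. Cracks or connected pores might admit some solution, but the oxide makes up only about 3% of the volume, probably too little for a continuous network. The layer I can measure is therefore the one most likely to react, and its oxide peaks could vanish while most of the oxide remains underneath.

I also wonder about gallium reducing the oxide chemically during grinding and casting, which is thermodynamically very favourable. The initial patterns and the uncycled disc help here. If that disc stays unchanged in the same electrolyte, the growth of bismuth peaks can reasonably be attributed to cycling, though any bismuth made during preparation would still count towards total metal content.

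So I could conclude that crystalline oxide in the probed surface layer fell below detection by cycle 200 while bismuth formed there. I could not assign a yield to any whole electrode, and I would expect the electrochemical yield to be far below complete. To measure it, I would homogenise whole cycled and uncycled discs while cold and quantify metal and oxide against standards, checking that processing causes no further reduction. Total bismuth by ICP alone would not distinguish the two.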